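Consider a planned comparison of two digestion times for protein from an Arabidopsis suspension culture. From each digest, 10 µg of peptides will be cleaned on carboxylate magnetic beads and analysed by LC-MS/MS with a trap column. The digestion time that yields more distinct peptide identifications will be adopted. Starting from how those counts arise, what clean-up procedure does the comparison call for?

Begin with a single peptide. Its signal is roughly its amount in the digest, multiplied by the fraction delivered to the instrument, multiplied by its response there. It adds one to the count if it is fragmented and gives a spectrum good enough to match. Once it has been identified, additional signal adds nothing to its contribution.

It follows that signal and count need not move together. A change in preparation matters to this comparison when it moves peptides between being missed and being identified.

That happens with nanogram samples. At 10 or 250 ng of Arabidopsis digest on a trap column, plain bead clean-up, known as SP2, lowers the count. Adding 0.01–0.1% mixed-length polyethylene glycol beforehand lifts it above that of unprocessed digest, so the addition is worthwhile there.

Each tube here holds 10 µg, or 10,000 ng. At that input, polyethylene glycol improves signal only, and plain SP2 is enough for identification counts. Since the digestion time will be chosen on counts, the additive contributes nothing to the decision. What remains is to treat both digests alike.

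1. Bring 10 µg of each digest to 15 µL, with replicates for both times.
2. Add 6 µL of carboxylate beads at 50 µg/µL.
3. Add 399 µL of acetonitrile to bind the peptides, collect the beads on a magnet, and remove the liquid.
4. Wash the beads with 500 µL of acetonitrile, and repeat.
5. Elute with 54 µL of 2% acetonitrile, repeat, and combine the eluates.
6. Use the same final vial composition, injection amount, gradient and search settings for every sample.
7. Count distinct peptides at the same false discovery rate.

Go ahead with plain SP2, and adopt the digestion time that consistently gives the higher count.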